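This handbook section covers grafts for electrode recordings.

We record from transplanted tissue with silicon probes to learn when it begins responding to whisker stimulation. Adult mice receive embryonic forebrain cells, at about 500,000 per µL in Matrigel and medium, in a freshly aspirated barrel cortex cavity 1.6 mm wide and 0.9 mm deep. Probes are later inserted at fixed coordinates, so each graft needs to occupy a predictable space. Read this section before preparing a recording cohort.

1. Suspend the cells in one volume of cold Matrigel plus four of medium. This usually gives about 2 mg/mL protein, under the standard 3-4 mg/mL for firmness, but it sets in a confined, cell-packed site. Adding more for stability can backfire, because 1:2 and 1:3 tend to give unpredictable sizes and gaps where a probe expects tissue.
2. Rinse until the bleeding has ended, so that blood does not displace the cells.
3. Dispense 1.8 µL to match the cavity, then about 0.5 µL as the tissue draws off fluid.
4. Leave the site for 10-30 minutes before covering it, since setting can be slow.
5. Before committing a cohort, try 1:3, 1:4 and 1:5 with your lot and note its protein content. The evidence is modest, and other groups have had mixed outcomes. Compare size, consistency, cell distribution and borders at two weeks, and try a thinner mix if set grafts show gaps.
6. Count vessels against the opposite cortex as well, because 1:5 tends to make smaller grafts that may be better supplied.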